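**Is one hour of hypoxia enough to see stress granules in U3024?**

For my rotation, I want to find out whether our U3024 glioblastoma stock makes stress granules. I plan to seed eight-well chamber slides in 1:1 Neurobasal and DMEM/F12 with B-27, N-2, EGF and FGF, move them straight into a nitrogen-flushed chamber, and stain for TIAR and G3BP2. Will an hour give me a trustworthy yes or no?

**Best answer:** An hour is enough, but change the medium first. In pyruvate-free DMEM below 1% oxygen, expect granules in roughly two thirds of U3024 cells. Your Neurobasal mixture may prevent them, so a negative slide wouldn't tell you that your stock can't respond. Pyruvate is the leading suspect, though the antioxidants and growth factors could also matter.

About an hour before exposure, replace the medium with serum-free, high-glucose DMEM containing glutamine and no sodium pyruvate. Do the same for a slide that stays in normoxia. Just before starting, take off half the liquid to limit dissolved oxygen. Flush the chamber with nitrogen for ten minutes to get below 1%, and expose for one hour in total.

Have fixative ready and add it as soon as you open the lid. In U251 cells, granules are completely gone after 15–30 minutes back in air, so don't gamble on yours lasting longer. Then count the percentage of cells with cytoplasmic foci carrying both markers.

If you do run growth medium first and see little, repeat in pyruvate-free DMEM before reporting a no.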